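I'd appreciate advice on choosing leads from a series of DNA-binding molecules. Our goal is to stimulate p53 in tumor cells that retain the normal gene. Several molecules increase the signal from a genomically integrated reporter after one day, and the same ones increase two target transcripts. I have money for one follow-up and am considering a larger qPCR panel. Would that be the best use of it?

Put the money into a matched p53-deficient line. A bigger panel could simply repeat the same ambiguity. When intercalators loosen nucleosomes, as doxorubicin does, an integrated reporter can fire without p53. At least one such molecule induces the natural target genes without it as well.

Start by verifying that drug-treated knockout cells lack the protein. Next, test the pair with etoposide, a DNA-damaging agent that leaves histones in place. You should see reporter induction in the wild type alone, whereas CBL0137 should produce it in both lines.

Then run a fine dilution series of each candidate in both genotypes, reading the reporter and your two existing transcripts. Adjust for cell count, and both divide by and subtract the vehicle value, because losing p53 can sharply lower the baseline.

Advance molecules whose effect disappears with p53 as your p53-dependent leads. Those that still work act at least partly by another route and need a direct chromatin assay, such as micrococcal nuclease digestion. Not every lab sees this behavior, so check each candidate before ruling it in or out.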